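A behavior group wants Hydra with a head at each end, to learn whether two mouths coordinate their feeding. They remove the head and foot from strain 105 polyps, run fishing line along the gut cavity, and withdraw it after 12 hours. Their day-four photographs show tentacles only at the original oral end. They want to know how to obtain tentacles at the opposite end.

Work backward from what a tentacle count records. First, injury raises Wnt expression, and holding the wound open prolongs the stimulus. This happens even where no head follows, so stronger qPCR signals cannot establish success.

Second, the strain must convert that stimulus into a head. Basel and 105 can, whereas AEP fails despite inducing Wnt genes. That distinction rests on limited evidence from transverse wounds, but it makes 105 a sensible choice.

Third, the wound must escape inhibition. Both ends begin recovering when the line comes out, and the oral end probably regains its inhibitory ability first. The initial decapitation therefore gives only temporary relief.

An aboral head thus requires prolonged injury, a responsive strain and renewed removal of inhibition. The procedure follows directly: amputate both ends, immediately thread lengthwise for 12 hours, then **cut off the oral half**. Keep the aboral piece and count its ectopic tentacles four days after injury. Run transversely impaled Basel lacking head and foot as a positive control. Outcomes range from single tentacles to complete heads, so measure the yield of two-mouthed animals before scheduling feeding observations.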